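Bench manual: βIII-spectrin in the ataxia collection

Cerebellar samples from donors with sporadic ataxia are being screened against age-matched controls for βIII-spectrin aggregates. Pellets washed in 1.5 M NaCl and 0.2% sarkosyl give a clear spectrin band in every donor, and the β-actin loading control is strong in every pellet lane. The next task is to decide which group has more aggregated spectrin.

Strong actin in these pellets means that cytoskeleton survived, probably holding normal spectrin. Losing that spectrin could hide increased aggregation.

1. Remove the cytoskeleton from fresh homogenate by pelleting successively from cold 0.5% Triton, 1.6 M sucrose with Triton, 1 M NaCl with DNase (16 hours), and 0.5% sarkosyl.
2. Adjust the washes until actin is undetectable but a known aggregate remains, since overwashing removes real aggregates too.
3. Decide from these pellets. Run the earlier ones beside them, because masking is only an inference for spectrin.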